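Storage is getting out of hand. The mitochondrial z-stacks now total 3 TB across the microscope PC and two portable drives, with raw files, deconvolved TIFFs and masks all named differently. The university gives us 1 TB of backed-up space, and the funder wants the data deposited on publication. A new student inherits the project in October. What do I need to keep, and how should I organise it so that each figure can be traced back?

Keep the raw files with metadata, final masks, measurements, code and processing settings. Deconvolved TIFFs can go once you've confirmed you can regenerate them.

First copy everything to backed-up storage, requesting extra quota or archive space from IT, and verify checksums before deleting anything. Meanwhile, use your 1 TB for the raw data behind figures.

Give each experiment a dated ID and a folder containing raw (read-only), masks, analysis and a README. Rather than renaming old files, make one spreadsheet linking each figure panel to its script, measurements, masks and raw paths.

BioImage Archive is free, takes large datasets and can hold them privately until publication, so deposit early. Before October, have a colleague rebuild one figure using only the spreadsheet.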